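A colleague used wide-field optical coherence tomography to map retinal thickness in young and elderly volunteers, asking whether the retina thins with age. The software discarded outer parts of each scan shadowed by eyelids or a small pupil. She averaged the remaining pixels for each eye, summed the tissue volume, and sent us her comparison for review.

These averages cover different anatomy. The peripheral retina is thin, so discarding it raises mean thickness and lowers volume, even when every pixel is measured perfectly. Elderly eyes may lose more of the scan, which could conceal thinning.

She should put all maps on one scale, mirror left eyes, and align them on the optic disc with matching orientation. She should then average only the locations valid in every eye of both groups, giving one value per person. Reported beside the original, a changed age difference suggests unequal coverage. The excluded periphery remains untested.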